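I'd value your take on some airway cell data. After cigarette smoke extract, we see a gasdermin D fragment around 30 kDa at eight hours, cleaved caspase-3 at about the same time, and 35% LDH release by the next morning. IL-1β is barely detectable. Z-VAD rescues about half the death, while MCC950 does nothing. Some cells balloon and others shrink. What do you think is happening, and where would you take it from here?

My best bet is mixed death, with caspase-3-driven apoptosis progressing to lysis, possibly through gasdermin E, alongside caspase-independent oxidative damage. That would explain both morphologies and the partial Z-VAD rescue. NLRP3 looks unlikely, provided your MCC950 works in a positive control. Low IL-1β says little, because airway cells often make very little precursor.

The gasdermin D band could still matter. Caspase-8 can generate the active fragment while also activating caspase-3, and caspase-4 or caspase-1 downstream of another sensor are further possibilities. Caspase-3 itself inactivates gasdermin D, typically giving a fragment near 43 kDa, so it wouldn't readily explain yours.

I'd start with blots at 4, 8 and 16 hours, with and without Z-VAD, collecting floating cells too. Probe with an antibody specific for gasdermin D cleaved at Asp275, and for gasdermin E, caspase-8 and PARP. Rough size alone doesn't identify the pore-forming fragment, so check that your band lines up with a positive control on the same gel, such as LPS plus nigericin-treated THP-1 lysate. If your band runs differently or survives Z-VAD, suspect another protease or cross-reactivity.

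Then knock down gasdermins D and E separately and together, and image with annexin V and a membrane-impermeant dye. Cells that shrink and stay dye-negative for hours are apoptotic, whereas early ballooning with dye entry suggests pyroptosis or another necrotic death. Less lysis after gasdermin E knockdown, with caspase-3 cleavage intact, would support my guess. If gasdermin D knockdown protects, test caspases 8 and 4 by siRNA next, since peptide inhibitors discriminate poorly. If neither protects, ordinary secondary necrosis becomes likelier.

For the Z-VAD-resistant half, try 1 µM ferrostatin-1 for ferroptosis and 10 µM Nec-1s for necroptosis, each with and without Z-VAD, which can itself promote necroptosis in cells expressing RIPK3.

Use fresh extract standardised by absorbance at 320 nm, and include a lower dose, since stronger extract shifts apoptosis towards necrosis. Also spike some into a lysis control, because it can inhibit LDH and make you underestimate death.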